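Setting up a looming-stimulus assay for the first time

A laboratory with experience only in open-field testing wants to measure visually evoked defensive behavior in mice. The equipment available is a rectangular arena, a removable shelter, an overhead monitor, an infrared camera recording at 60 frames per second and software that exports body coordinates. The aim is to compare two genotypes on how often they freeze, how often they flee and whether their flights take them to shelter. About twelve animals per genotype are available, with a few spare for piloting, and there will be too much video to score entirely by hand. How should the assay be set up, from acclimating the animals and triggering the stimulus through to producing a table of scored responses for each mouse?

Use the spare mice to settle parameters, then test blind to genotype.

1. Handle mice for three days, then allow ten minutes of arena acclimation with the shelter.
2. Trigger on center entry. Expand a black disc on gray from 2 to 20 degrees over 250 ms, hold 250 ms and repeat five times.
3. Give three trials at least two minutes apart, marking onset with an infrared LED.
4. Start with freezing below 2 cm/s for one second and flight above 30 cm/s.
5. Score shelter arrival separately, checking the zone against each video. Mice can slow below threshold before arriving, so judge each flight's route with about one second of track added on each side, adjusting that window on pilot videos.
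6. Validate against about 20 hand-scored trials.
7. Tabulate each mouse's trials, freezes, flights, flights reaching shelter and latencies.

Compare genotypes by logistic regression with mouse as a random effect, including trial number because responses habituate.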